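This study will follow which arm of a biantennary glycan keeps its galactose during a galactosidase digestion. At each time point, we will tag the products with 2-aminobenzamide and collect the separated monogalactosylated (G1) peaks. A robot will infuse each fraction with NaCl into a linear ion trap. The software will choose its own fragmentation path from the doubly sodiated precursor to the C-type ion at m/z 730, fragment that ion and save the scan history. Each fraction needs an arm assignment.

Spectra will be sorted by cleavage order before any averaging. For 6-G1, the losses of 60, 90 and 120 Da run near 5:3.5:1 if the core leaves last, but near 4:6:1 if the shorter arm leaves last. Scoring by the tallest peak could therefore turn a change in the software's path into an apparent change of isomer during digestion. A single 1→6 reference could likewise make a pure fraction look mixed.

1. We will program both paths for every fraction and tabulate m/z 670, 640 and 610 separately for each.
2. We will place galactose on the 6-arm when the arm-last spectrum fits 4:(6±1):(1±0.5) and the core-last spectrum fits 5:(3.5±1):(1±0.5).
3. We will place it on the 3-arm when m/z 640 is at least fivefold above each of the other two peaks on both paths.
4. If a fraction supports only one path, we will apply that path's criteria alone.

Fractions that fit neither description will stay unassigned while we search for fragments of equal mass and calibrate with 6-G1 and 3-G1 standards.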